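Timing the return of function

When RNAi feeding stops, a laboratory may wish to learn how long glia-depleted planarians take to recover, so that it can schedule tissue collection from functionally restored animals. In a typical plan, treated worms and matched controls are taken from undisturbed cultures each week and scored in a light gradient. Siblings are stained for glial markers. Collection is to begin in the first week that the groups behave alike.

Define recovery by how well the animals withstand prolonged stimulation. Even worms that still lack glia can show almost normal phototaxis when rested, so the proposed rule could trigger collection far too early.

At each time point, take a five-minute baseline from a central start. Place both groups on an orbital shaker for 20 minutes at 50 to 100 rpm, lit directly by an LED from 25 to 30 centimeters, keeping the temperature steady. Return them promptly to the gradient and score all animals, including stragglers. A few seconds of agitation should not be treated as equivalent.

With darker positions scored higher, subtract the controls' before-to-after change from that of the treated worms, accounting for batches and repeated scoring. Schedule collection when baseline behavior is normal and this initially negative difference approaches zero, with an interval narrow enough to exclude a meaningful deficit.

This use has not been validated, so establish at the outset that the challenge impairs depleted worms and spares controls. Continue staining, because partly restored animals may show only a small deficit.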